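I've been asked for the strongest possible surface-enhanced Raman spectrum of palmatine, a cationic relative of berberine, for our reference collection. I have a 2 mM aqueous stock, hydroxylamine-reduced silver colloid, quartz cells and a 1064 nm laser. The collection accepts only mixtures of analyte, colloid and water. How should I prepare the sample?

Most people would worry about alkaloid fluorescence, but 1064 nm is far from where palmatine absorbs.

What holds my attention is that a single dose must both supply the molecules and build the structure that detects them. Preparation steps often improve with force only until that force starts undoing the benefit. In plasma assays for the lipid sphingosine 1-phosphate, moderate spinning removes contaminating platelets, but long, hard spinning raises the reading slightly again, possibly through leakage from packed red cells.

Palmatine is my centrifuge dial, since nothing else will aggregate the silver. If I turn it up to saturate the surface, I may archive a weak spectrum and believe it the best available.

That is a suspicion for palmatine, but berberine on this colloid does peak sharply near 1 µM, giving several times less at 10–100 µM and nothing at 0.1 µM. I can't simply borrow that optimum. Nor can I calculate it, because monolayer estimates for berberine range across the whole peak. I'll make fresh mixtures at 0.1, 1, 10 and 100 µM, read each immediately, and compare the area of one resolved band. I'll also record extinction spectra, looking for the strongest aggregate band, near 700 nm in berberine's case, since overdosed samples can aggregate too. Then I'll test finer steps around the winner.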